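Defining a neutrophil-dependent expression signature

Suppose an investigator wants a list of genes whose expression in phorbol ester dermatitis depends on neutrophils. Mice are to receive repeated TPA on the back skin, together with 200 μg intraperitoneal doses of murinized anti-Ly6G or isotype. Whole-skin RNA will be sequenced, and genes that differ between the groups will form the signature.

A differential expression list reflects everything a treatment changes. Under these conditions, murinized anti-Ly6G empties blood and skin of nearly all neutrophils, and it also expands the blood monocyte count. Calling every altered transcript neutrophil-dependent assumes that the second change contributes nothing. Monocytes also form a greater percentage of skin cells, although a true numerical gain in skin has not been demonstrated. Bulk sequencing cannot settle the matter, because it too measures relative abundance.

Cell counting must therefore accompany the sequencing. Draw blood 24 hours after each dose and determine neutrophils and monocytes per unit volume. Define neutrophils without Ly6G, as antibody-coated cells can escape that stain. At harvest, divide the treated skin between RNA extraction and a digest of known area containing counting beads. The fraction of beads recorded gives the fraction of the sample analyzed, so dividing cell events by it gives the total cells. Compare these values with those of TPA-treated isotype controls.

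Where neutrophils are absent and reasonably precise monocyte counts match the controls, the original design stands. Where counts are higher in blood or skin, a second experiment is required. Administer rat 1A8, 200 μg intraperitoneally, with each of four TPA applications over two weeks, and include its own isotype group. In this model the rat antibody removes fewer neutrophils and does not detectably increase monocytes. Verify both monocyte stability and substantial depletion in the harvested skin, since a neutralizing response can develop during dosing.

Next, calculate each gene's fold change against the appropriate isotype and compare the regimens. Genes that respond alike are unlikely to owe their change to additional monocytes. Genes responding only to the murinized antibody remain ambiguous, because residual neutrophils might maintain their expression under rat 1A8. These need an independent test, such as genetic neutropenia with the same cell counts, as does the entire list if the rat regimen fails validation. Build the signature from the genes on which the two validated regimens agree.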